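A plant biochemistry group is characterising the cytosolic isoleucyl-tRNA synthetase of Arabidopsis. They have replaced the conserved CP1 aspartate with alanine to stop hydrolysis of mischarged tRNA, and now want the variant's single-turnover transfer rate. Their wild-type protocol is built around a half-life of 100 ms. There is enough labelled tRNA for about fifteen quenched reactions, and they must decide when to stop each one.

The times follow from how product accumulates. With excess preformed enzyme-bound adenylate, each tRNA is charged once, and the completed fraction is f = 1 − exp(−kt).

The wild-type k cannot simply be inserted, because this substitution can slow synthesis from the distant editing domain. Transfer is spared in the *E. coli* enzyme, but that does not reliably carry over. Direct evidence is sparse, so allow a slowing factor, s, between one and five.

At three wild-type half-lives, kt = 3 × 0.693/s, which gives f = 1 − 2^(−3/s). This is 0.88 for no change, 0.50 for threefold slowing and 0.34 for fivefold slowing. At forty half-lives, all three reactions are over 99% complete.

Therefore, quench one reaction at 0.3 s and another at 4 s. Subtract background and divide the first signal by the second to obtain f. Rearranging gives k = −ln(1 − f)/(0.3 s).

Place further points at 0.25, 0.5, 1, 2 and 4 times 0.693/k, and fit an exponential with free baseline and amplitude. Confirm that it plateaus and that doubling the enzyme leaves k unchanged.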